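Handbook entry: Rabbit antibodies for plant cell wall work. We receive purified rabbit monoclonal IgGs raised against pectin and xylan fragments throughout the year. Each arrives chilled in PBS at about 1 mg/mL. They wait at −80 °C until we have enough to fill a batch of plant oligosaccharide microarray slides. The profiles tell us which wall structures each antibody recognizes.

Most people would freeze the IgG as supplied and check it by size-exclusion chromatography (SEC). However, unprotected freezing can create selective-looking glycan binding while the trace stays normal.

1. Measure concentration first, because bovine serum albumin (BSA) interferes with absorbance. Reserve an unfrozen reference and profile it early.
2. **Add stabilizer before the first freeze**, because it cannot be expected to repair damage. Mix one volume of 1 M trehalose with four of antibody (0.2 M), or one of 10% BSA with nine (1%). Correct for dilution. Choose trehalose if labeling will follow.
3. Quickly freeze 20 µL aliquots at −80 °C and thaw each once, because artifacts grow with repeated cycles.
4. Compare fresh and repeatedly frozen, unstabilized portions of a protein-specific IgG on the array. Spots that appear after stress are artifact-prone.
5. Watch those spots in every run, including an identically handled protein-specific control, because SEC cannot certify quality. Set aside antibodies that bind only there.

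The evidence is narrow, so check the protection against your unfrozen reference.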